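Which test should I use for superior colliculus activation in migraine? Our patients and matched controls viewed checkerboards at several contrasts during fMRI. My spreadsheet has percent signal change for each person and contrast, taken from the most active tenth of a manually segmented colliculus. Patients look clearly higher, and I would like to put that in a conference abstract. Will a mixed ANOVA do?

The ANOVA cannot reveal whether segmentation drives your gap. Next door, in the inferior colliculus, a tinnitus excess can vanish under a template with fixed voxels. The boundary appears most influential and can affect patients disproportionately, though support is limited.

Run your model four ways, crossing manual and template masks with per-contrast selection and a single omnibus-F voxel set. Report each gap with its confidence interval. Also test manual-minus-template amplitudes between groups, because losing significance does not establish unequal effects. Until both masks give roughly the same gap, label your finding provisional.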